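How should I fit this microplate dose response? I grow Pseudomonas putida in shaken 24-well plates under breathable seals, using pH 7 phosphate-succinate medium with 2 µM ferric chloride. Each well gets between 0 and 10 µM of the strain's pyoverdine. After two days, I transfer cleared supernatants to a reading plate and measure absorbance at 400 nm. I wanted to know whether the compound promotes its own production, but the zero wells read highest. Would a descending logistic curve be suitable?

Rerun the plate with fresh 2 µM ferrous sulfate, added after the pyoverdine, before you fit anything. Ferric chloride leaves cells iron-limited in your medium, so your zero wells are already strongly induced. Added pyoverdine delivers iron and pulls production down. Ferrous sulfate can keep those wells repressed for two days, even in air and without a chelator. The same treated reading can therefore fall below one control and far above the other.

1. Make iron-free phosphate medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. Dispense it into replicate wells and add 0, 1, 2, 5 or 10 µM pyoverdine. It goes in first so it can bind iron before precipitation.
3. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water and filter at 0.2 µm. Promptly add 2 µL per mL of medium.
4. Prepare matching ferric chloride wells, plus wells containing 1 µM ferrous sulfate without pyoverdine.
5. Inoculate lightly and shake for two days at room temperature.
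6. Record growth, clear the samples and read A400 against medium. Net synthesis in µM equals A400/(0.019 × path length in cm) minus the dose. Determine the path length for your well volume.
7. Check that the ferrous zero wells grew but made almost no pigment. If they did make it, titrate iron to the lowest repressing concentration and repeat. Support for this recipe is limited to one strain and medium, and plates aerate differently from flasks.
8. Compare each dose with the zero for its own salt.

Look closely at the 1 µM dose. Binding is one-to-one, so it leaves about 1 µM iron over. If that much iron represses by itself, induction is hard to explain by sequestration. Such a result would fit receptor-mediated feedback, though it would not prove it.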